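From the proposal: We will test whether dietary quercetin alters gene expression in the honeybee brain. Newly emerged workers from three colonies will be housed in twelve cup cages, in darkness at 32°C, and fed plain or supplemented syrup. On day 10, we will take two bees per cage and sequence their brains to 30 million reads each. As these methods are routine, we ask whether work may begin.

Reviewer's comment: The design lets time since emergence stand for maturity. Animals mature at different rates, so a small sample of equal age can contain quite different physiological states, unevenly shared between groups. Whatever distinguishes those states is then credited to the treatment.

Here, if the twelve quercetin bees happen to include more fast developers, the supplement will seem to switch on foraging genes. The opposite imbalance could cancel a real response.

Caged workers of one age divide into nurse-like and forager-like bees by day 8, even in darkness, and this state can involve about ten times as many brain genes as a microbiota treatment does. I therefore request a revision. Collect surplus bees at random, record body and gut weights, and score the hypopharyngeal glands blind. Profile each unwashed carcass's cuticular hydrocarbons by gas chromatography–mass spectrometry, and cluster the profiles alongside nurses and foragers from the source hives. Forager-like bees should average lower weights and smaller glands. Only then choose brains, balancing states across diets and including state in the model. If quercetin itself shifts the proportions, choose randomly and report both adjusted and unadjusted results.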